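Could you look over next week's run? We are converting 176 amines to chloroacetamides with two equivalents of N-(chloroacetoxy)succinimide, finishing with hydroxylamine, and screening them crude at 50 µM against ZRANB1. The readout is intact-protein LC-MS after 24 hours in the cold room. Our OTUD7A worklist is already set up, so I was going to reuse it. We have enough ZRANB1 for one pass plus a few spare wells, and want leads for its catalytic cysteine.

Spend those spare wells first, because hydroxylamine can erase ZRANB1's signal under conditions OTUD7A tolerates. Run the full incubation with DMSO, hydroxylamine alone, and quenched and unquenched amine-free mixtures, then compare absolute protein intensities. If hydroxylamine lowers the signal, screen without it, provided the unquenched blank is largely unmodified (look for steps of 76 Da). If that blank is heavily modified, reduce the ester or purify. Keep reagent-only wells on the plate to track background, discard fragments that add more than once, and confirm your leads as purified compounds.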